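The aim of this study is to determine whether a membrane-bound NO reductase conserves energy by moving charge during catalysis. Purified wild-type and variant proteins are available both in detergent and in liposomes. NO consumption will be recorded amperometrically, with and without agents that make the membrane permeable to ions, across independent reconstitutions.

The primary outcome will be the respiratory control ratio (RCR), defined as uncoupled rate / coupled rate. We will avoid the customary sequence of valinomycin followed by protonophore, since direct inhibition by valinomycin can erase a modest stimulation. Evidence for this inhibition is narrow, so we will assess our own proteins.

For each ionophore and their combination, we will calculate f = rate with ionophore / rate with solvent in detergent, using the working doses and donor. Fresh liposomes will then receive only a protonophore with f near 1, provisionally 10 µM CCCP.

Separate coupled and uncoupled traces will run to exhaustion. Slopes will be extracted at one shared NO concentration near the optimum, expected at 5–10 µM, because excess NO can disproportionately inhibit uncoupled vesicles.

A second donor system and a non-electrogenic cytochrome c-dependent reductase will test for donor-generated gradients. Comparisons between preparations will use RCR for NO / RCR for oxygen, obtained with co-reconstituted aa3 oxidase.

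A controlled, reproducible RCR near 2 will support electrogenicity without establishing pumping. Values near 1 will prompt direct measurement of membrane potential.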